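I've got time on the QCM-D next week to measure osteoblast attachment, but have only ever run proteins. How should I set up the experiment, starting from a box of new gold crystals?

Clean the crystals with UV/ozone for ten minutes, rinse with ethanol and water, and dry under nitrogen. Disinfect the fluid path with 70% ethanol, then flush thoroughly.

At 37 °C, baseline in PBS, adsorb fibronectin (20 µg/ml, 30 to 60 minutes), rinse, and baseline again in serum-free medium with 25 mM HEPES. Use serum-coated gold instead to mimic ordinary culture. Degas and prewarm liquids, since bubbles ruin runs.

Introduce about 200,000 cells/ml in identical medium at 100 µl/min, stop the flow once the chamber fills, and record for two to four hours. Include cell-free and BSA-blocked controls.

Expect frequency to fall and dissipation to rise. Sauerbrey doesn't apply to cells, so plot dissipation against frequency, then stain and count the cells on each crystal.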